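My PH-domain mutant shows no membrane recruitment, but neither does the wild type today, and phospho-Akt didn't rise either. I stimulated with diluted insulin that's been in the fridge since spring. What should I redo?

Redo the stimulation with fresh insulin. The old dilution is the likeliest culprit, since dilute insulin adsorbs to plastic and loses activity during storage. With no response from either the wild type or phospho-Akt, today's experiment says nothing about your mutant, and there is no reason to remake the constructs.

Use a new commercial solution, or dissolve powder at 1 to 2 mg/ml in about 10 mM HCl (1 mg/ml is roughly 170 µM). Freeze single-use aliquots of the powder-derived stock at -20 °C, and store commercial solutions as labelled. Dilute on the day into warm serum-free medium containing 0.1% BSA.

Before repeating the imaging, run a quick test on spare cells. Serum-starve for 3 to 4 hours, or overnight if they tolerate it, then treat for 10 minutes with vehicle, old insulin, fresh 100 nM insulin, or an independent stimulus such as 50 ng/ml EGF or 10% serum. Lyse on ice with phosphatase inhibitors, and blot for phospho-Ser473 and total Akt, blocking with BSA. If fresh insulin works and the old does not, you have your answer.

If only the independent stimulus works, your cells respond poorly to insulin, so use that stimulus or thaw an earlier passage. If phospho-Akt is already high in the vehicle lane, starve longer and check that the medium contains no insulin supplement. PTEN-null lines may stay high regardless. If every lane is blank despite good total Akt, check the phospho-antibody and inhibitors against a known positive lysate.

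Once the response is back, image wild type and mutant in the same session at 37 °C, choosing cells with similarly low expression because excess PH domain can obscure translocation. Record a minute or two of baseline, then a frame every 10 to 15 seconds for 10 minutes after stimulation, and compare membrane-to-cytosol ratios. Count the mutant as defective only when the wild type clearly moves that same day.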